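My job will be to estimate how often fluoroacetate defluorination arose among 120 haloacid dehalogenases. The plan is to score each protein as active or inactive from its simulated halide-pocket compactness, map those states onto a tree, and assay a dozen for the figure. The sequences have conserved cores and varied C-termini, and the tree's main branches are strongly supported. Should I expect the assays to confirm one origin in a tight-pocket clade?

An unreliable tree is the standard objection to counting origins, but the branches I need are well supported.

The states at its tips are another matter, because I'd be treating a measurement of one part as an observation of what the whole does. When other parts contribute, that substitution mislabels cases in both directions, and any later analysis faithfully explains the wrong trait.

I would be reconstructing the history of pocket geometry. Compactness doesn't separate defluorinators from nondefluorinators, and residues beyond the active site, including those variable tails, affect specificity. Nor do the two activities fall into separate clades. So I should expect assays to disagree with the pocket labels, with positives and negatives intermixed. I can't predict the number of origins, and a tidy single origin from these labels could be an artefact.

I'll base the states on measured activity. To choose further assays, I'll align known positives and negatives with all 120, keeping the ends that I might trim for tree building, and train a random forest. After checking it on withheld clusters, I'll rank by full-length probability, using a model of the last 41 aligned positions only as a cross-check. The method has little prospective validation, so I'll assay high and low scorers across the branches and leave untested tips marked as unknown.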